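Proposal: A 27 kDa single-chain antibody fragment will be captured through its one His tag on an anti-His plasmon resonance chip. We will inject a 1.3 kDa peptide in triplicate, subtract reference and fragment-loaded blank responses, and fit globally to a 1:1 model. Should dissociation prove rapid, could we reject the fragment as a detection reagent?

Review: The readout presumes that a weakly secured layer withstands each change of solution. When such layers let go, loss masquerades as behaviour. Gut glands washed without magnesium can detach, probably through weakened adhesion, and seem short of hormone. Here, departing fragment would resemble departing peptide, and you might discard a useful reagent.

With singly His-tagged Fabs, antigen binding itself appears to cause release that loaded blanks cannot correct. For your format this is only a suspicion, so check for downturns and sub-baseline tails that increase with dose and aren't due to reference binding. If present, replace the global analysis with separate fits, ending association before the downturn and giving dissociation a free offset. Confirm with biotin capture before rejecting the fragment.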